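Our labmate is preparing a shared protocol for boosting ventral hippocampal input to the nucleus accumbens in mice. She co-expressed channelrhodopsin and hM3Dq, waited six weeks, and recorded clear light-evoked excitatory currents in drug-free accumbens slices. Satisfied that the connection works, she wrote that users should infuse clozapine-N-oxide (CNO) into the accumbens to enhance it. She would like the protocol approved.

Her recordings establish a connection, but leave the drug's effect unmeasured. A receptor that excites the soma can still weaken output when engaged at terminals. At rat ventromedial prefrontal synapses in amygdala slices, the working expectation for hM3Dq is a loss of around one-third. That rests on little evidence, and findings elsewhere are mixed, so her mouse pathway could go either way.

Before approval, she should repeat the recordings with CNO, excluding hippocampal cell bodies and including channelrhodopsin-only mice. She should hold cells at −70 mV in picrotoxin, set responses near 100 pA, and deliver light pairs separated by 50 ms every 30 seconds. Five steady baseline minutes precede 10 μM CNO, and the final five minutes supply the drug average. The change is 100 × (CNO − baseline)/baseline, assessed with a two-sided test.

If the first response falls while the ratio of second to first rises, release has probably decreased. Both measures should remain steady in controls. The protocol should promise enhancement only if the currents grow.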